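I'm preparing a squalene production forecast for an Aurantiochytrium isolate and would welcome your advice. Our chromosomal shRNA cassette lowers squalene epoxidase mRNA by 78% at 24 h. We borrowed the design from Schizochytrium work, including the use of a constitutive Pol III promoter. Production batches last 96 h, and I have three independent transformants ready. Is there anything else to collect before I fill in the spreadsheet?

Collect late RNA, because 78% may overstate repression at harvest. In Schizochytrium, hairpin silencing wears off even with a steady promoter, perhaps for lack of amplification by RNA-dependent RNA polymerase (RdRP). Adding that enzyme recovers around 20% at 96 h, which provides a tentative discount for that host only.

Check your isolate for an RdRP, and expect fading if it has none. Then establish your own discount by sampling the transformants and parent at 24, 60 and 96 h. At each age, calculate knockdown as one minus the transformant-to-parent ratio of normalised mRNA.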